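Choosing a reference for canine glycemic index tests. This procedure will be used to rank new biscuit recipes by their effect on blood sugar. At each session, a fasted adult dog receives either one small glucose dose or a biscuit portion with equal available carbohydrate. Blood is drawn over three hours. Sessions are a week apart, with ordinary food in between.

The usual choice is glucose, and here it is correct.

1. Confirm that exposure is brief. Continued feeding of roughly 45% dextrose gives Beagles diarrhea and compromises fecal comparisons, with reports varying enough between laboratories to warrant a local pilot. This procedure involves neither continued feeding nor fecal outcomes.
2. Sample before dosing and at identical times in every session, so that curves are comparable.
3. Express each biscuit's incremental area as a percentage of that dog's glucose area, because this defines the index.
4. Rank the biscuits against glucose as planned.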